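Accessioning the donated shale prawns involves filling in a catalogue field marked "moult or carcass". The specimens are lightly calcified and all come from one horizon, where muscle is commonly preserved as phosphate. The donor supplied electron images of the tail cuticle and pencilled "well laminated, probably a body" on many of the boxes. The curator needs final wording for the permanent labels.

Label these prawns by muscle and carapace loss.

1. Disregard the pencilled verdicts. They follow a lobster criterion, but prawn moults can retain their innermost laminae too. Evidence is sparse, so compare the images with your finished labels.
2. Write "carcass" wherever you find muscle.
3. Write "moult" for well-exposed bodies lacking it, since this horizon normally preserves it. Confirm absence with several ultraviolet-excited spectra against local muscle and cuticle, as both luminesce.
4. Note selective carapace loss, which adds confidence where burial was calm and fast.
5. Otherwise write "indeterminate", however perfect the lamination.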